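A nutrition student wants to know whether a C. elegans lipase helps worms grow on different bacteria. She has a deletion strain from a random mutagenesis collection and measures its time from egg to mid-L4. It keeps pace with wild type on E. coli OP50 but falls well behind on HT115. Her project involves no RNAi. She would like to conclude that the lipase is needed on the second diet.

**1. What should she do before drawing that conclusion?**

She must separate the deletion from its background. An unrelated mutation can be nearly silent on OP50 and severe on HT115, as the one in the copper importer gene *chca-1* is in RB2355. Repeating the assay with her strain alone cannot exclude this.

The key control is an independent allele, ideally a CRISPR null in her wild type. She should time both mutants and wild type to mid-L4 on each diet, using three replicates of over 50 worms and allowing at least five days. Bleached eggs are essential, because a lawn with only 1% OP50 can mask the defect. Normal growth of the new null implicates the background and favors switching alleles.

**2. Would six outcrosses settle the matter?**

They would not. The chance of retaining a second mutation is (1 − r)^n, for recombination fraction r and n selected meioses. With six, this is about 2% without linkage and 74% at 5 cM.

She should establish several homozygous lines, retest each on pure HT115 with siblings on OP50, and keep those that carry the deletion and match the independent allele. Healthy homozygotes, or slow lines lacking the deletion, indicate a separate cause. Uniformly slow lines could still reflect linkage.

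**3. How should she proceed if the delay remains?**

She can try 10 µM copper chloride. Recovery suggests copper deficiency without identifying a gene, and routine supplementation would only cover it up. The precedent is a single stock, so copper may be irrelevant here. A second mutation should be located by mapping and sequencing, confirmed by transgenic rescue, and removed by genotyping recombinants at both loci.

Only then should she fix scoring times. Any later RNAi needs same-genotype empty-vector controls and confirmation in the independent allele. If both alleles share the delay and the lipase gene rescues it, her original conclusion stands.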